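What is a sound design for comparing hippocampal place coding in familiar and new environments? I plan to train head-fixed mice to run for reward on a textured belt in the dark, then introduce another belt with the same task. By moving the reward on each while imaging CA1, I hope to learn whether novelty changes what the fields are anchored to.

Plan for a group tested on the second belt only after it has run as many fixed-reward laps there as on the first, roughly 700 each. In at least one setup like yours, fields lean toward the reward on the second belt and keep doing so after such training. Testing only on the new belt's first day would hide that persistence.

Other labs get different results, so begin with a few trained mice, testing old and new belts on consecutive days. On a 180 cm belt, record 100 laps before and after a 90 cm reward move. Tabulate spatial (0–15 cm), intermediate (16–74 cm) and goal-linked (75–90 cm) shifts per animal, noting cells that lack a field in either block.

Without a clear change, rely on your own baseline. With a goalward one, run the trained group, counterbalance the belts and retest controls on the original belt to cover the extra day and repeated move. If the bias persists, analyse the two belts separately and do not credit novelty alone.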